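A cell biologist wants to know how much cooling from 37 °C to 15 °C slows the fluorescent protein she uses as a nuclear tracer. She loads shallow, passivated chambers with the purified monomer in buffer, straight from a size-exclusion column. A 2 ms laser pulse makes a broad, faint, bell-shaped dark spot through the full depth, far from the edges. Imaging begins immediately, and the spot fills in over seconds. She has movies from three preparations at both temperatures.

Begin with what the camera sees. Each fluorescent population i obeys

∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ,

where k is the bleaching rate, and the image is the sum of the concentrations cᵢ. If a slow population exists, it remains under the laser and can be overrepresented among bleached molecules. A few percent can then alter a one-component estimate without any change in fast D. Findings on such a pool in nuclei are inconsistent, so nuclear recoveries need their own check.

Her chambers hold only purified monomer in buffer, so the sum has one term. Movement during 2 ms is negligible on the scale of the spot, and afterwards k = 0, leaving

∂c/∂t = D∇²c.

Under this equation, a Gaussian deficit stays Gaussian, and its variance along each axis grows as

σ²(t) = σ₀² + 2Dt.

The total deficit is conserved, so in two dimensions its central depth is

A(t) = A₀/(1 + 2Dt/σ₀²).

The ordinary single-coefficient analysis therefore applies. She should measure σ₀ from the first frame, fit A(t) after correcting imaging losses, inspect the residuals, and compare D directly between temperatures.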